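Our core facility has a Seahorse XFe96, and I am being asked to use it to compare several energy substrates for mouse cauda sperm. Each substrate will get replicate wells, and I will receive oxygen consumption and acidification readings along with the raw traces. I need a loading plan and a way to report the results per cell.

Before coating a whole plate, I should test whether I need to. On the smaller XFp, B6D2F1 sperm give steady rates without attachment at about 8 × 10⁶ per 200 µl, and the oxygen used in each reading is fully restored before the next. Whether this carries over to our instrument is an open question. It also takes two mice to fill six wells, so I'll start small.

I'll try that load for eight untreated cycles, mixing for two minutes, waiting for one and reading for three. Then I'll add rotenone plus antimycin A, each at 1 µM.

Dividing by the well's total would count sperm that the probe never encloses. I need rate / (post-run sperm per µl × chamber volume in µl). The XFp volume is 2 µl, and I'll confirm ours with the facility. Since the formula assumes a uniform suspension, I'll look for sediment before mixing to count. A substrate that changed settling could otherwise seem to change metabolism.

If raw oxygen rebounds completely each time, rates hold level from cycle three and the inhibitors cut respiration, I'll use suspensions and size the comparison to our sperm supply.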